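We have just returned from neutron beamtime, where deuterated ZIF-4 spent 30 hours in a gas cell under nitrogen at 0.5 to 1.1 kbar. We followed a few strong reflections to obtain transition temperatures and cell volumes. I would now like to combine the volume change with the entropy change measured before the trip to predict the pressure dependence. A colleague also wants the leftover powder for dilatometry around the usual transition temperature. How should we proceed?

Characterize the leftover powder before either of you uses the earlier numbers. A diffraction cell exposes the pores to nitrogen just as a calorimeter does. Hours at these pressures can leave ZIF-4 with a transition tens of kelvin higher and perhaps half its mass inactive. Your calculation could therefore mix two materials, and your colleague could scan the wrong window.

First, locate the present transition with a broad ambient-pressure DSC scan, and integrate it to obtain ΔS(total). Expect a faint peak.

Next, refine full diffraction patterns from either side of it. A few selected reflections can miss a dense polymorph, which can form far below its usual recrystallization temperature. From the mass fractions, obtain f = 1 − w(dense) − w(untransformed), then ΔS(active) = ΔS(total)/f. Any uncounted inactive material makes this a lower bound.

Finally, compare Δv/ΔS(active), using the transforming phase's specific volume change, with a slope fitted only to pressurized points. Check whether early and late beamtime scans agree.

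Give your colleague the new temperature and active fraction. Pumping is unlikely to undo the dense conversion.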